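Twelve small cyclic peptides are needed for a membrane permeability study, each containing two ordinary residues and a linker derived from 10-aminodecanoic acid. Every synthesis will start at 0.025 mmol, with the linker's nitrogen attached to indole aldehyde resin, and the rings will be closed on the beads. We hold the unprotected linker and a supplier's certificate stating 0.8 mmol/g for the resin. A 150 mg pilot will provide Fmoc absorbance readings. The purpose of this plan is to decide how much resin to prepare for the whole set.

Fmoc readings arise only where a linker has become attached, so the resin budget depends on the anchoring reaction and cannot be taken from the certificate. Ordinary THF conditions dissolve too little linker. A 3:2 mixture of acetic acid and methanol solves that, but it should be dehydrated with abundant 3 Å sieves. Choosing trimethyl orthoformate, the obvious reagent in acid, could roughly triple our resin requirement.

**The pilot will follow these steps.**

1. The linker (20 equivalents) is dissolved completely in glacial acetic acid (7.5 mL) and added to resin, sieve pellets (5 g) and anhydrous methanol (5 mL).
2. The mixture is shaken horizontally in a 50 mL polypropylene tube (37 °C, 18 hours).
3. The resin suspension is decanted, and the pellets are rinsed repeatedly with its supernatant to retrieve trapped beads.
4. NaBH3CN (30 equivalents) in anhydrous methanol (2.5 mL) is stirred into the suspension (room temperature, 18 hours). Hydrogen and possible HCN require venting in a hood, and liquids are handled as cyanide waste.
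5. The resin is collected, cleared of dust with methanol, and dried to constant mass.
6. It is swollen in DMF, treated with Fmoc-OSu/DIPEA (3/9 equivalents, 2 hours), and washed with DMF, methanol and copious dichloromethane.
7. It is treated with trityl chloride/DIPEA in dichloromethane (2/10 equivalents, 18 hours), washed and dried.
8. A weighed aliquot is deprotected with piperidine, and the solution's absorbance, A, is measured at 301 nm over 1 cm.

**The budget will use the measured value.** Loading L, in mmol/g, is A × volume (mL) × dilution factor / (7.8 × aliquot mass in mg). Each peptide needs 0.025/L grams of loaded resin, and the set needs 0.30/L grams. Support for the threefold difference is slight, so we will measure L for every production batch and adjust the portions.

**Ring closure will be checked separately.** A ten-carbon linker is in the favorable range above six carbons, but high loading does not ensure cyclization. We will assemble one peptide, remove trityl with acetic acid/methanol/triisopropylsilane (80:15:5, 1 hour), and confirm that it cyclizes before committing the rest.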